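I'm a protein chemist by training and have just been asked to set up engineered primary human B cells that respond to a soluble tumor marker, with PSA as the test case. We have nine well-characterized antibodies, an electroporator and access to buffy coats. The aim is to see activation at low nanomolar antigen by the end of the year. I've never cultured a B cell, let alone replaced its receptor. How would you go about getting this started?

I'd screen the receptors in Ramos cells first, while learning primary culture alongside. Your main risk is that PSA is monomeric, and even tight monovalent binding usually triggers B cells poorly. Bin your nine antibodies by epitope to find noncompeting pairs, since coexpressing two specificities lets PSA crosslink receptors. Check recognition of PSA bound to antichymotrypsin if serum is the eventual sample.

Express candidates by lentivirus as membrane immunoglobulins in Ramos lacking its own BCR, tethering each light chain to its heavy chain to prevent mispairing. Don't drop any over a severalfold difference in soluble KD, because antibodies can sometimes rank differently as receptors. At matched surface Ig, compare occupancy by low nanomolar labeled PSA and its dissociation after adding excess unlabeled PSA, then choose two or three pairs. Titrate 0.1 to 100 nM PSA, purified by size exclusion, and measure calcium flux and overnight CD69. Include anti-Ig, multimerized PSA and an irrelevant receptor as controls.

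Meanwhile, isolate buffy coat B cells by negative selection and culture at 0.5 to 1 million per mL in IMDM with 10% serum, multimeric CD40L and about 10 ng/mL IL-4. After two days, electroporate Cas9 ribonucleoprotein, practicing with a CD19 knockout. Then follow a published heavy chain locus knock-in protocol. AAV6 donors generally give better yields, while DNA donors are quicker but more toxic. Rest cells without CD40L before testing, because it raises activation markers, and use three donors.

If paired receptors prove awkward, try tandem binders on one receptor, or a soluble second antibody as the crosslinker. Start biosafety approval and vector orders now, and arrange a week in a B cell lab.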